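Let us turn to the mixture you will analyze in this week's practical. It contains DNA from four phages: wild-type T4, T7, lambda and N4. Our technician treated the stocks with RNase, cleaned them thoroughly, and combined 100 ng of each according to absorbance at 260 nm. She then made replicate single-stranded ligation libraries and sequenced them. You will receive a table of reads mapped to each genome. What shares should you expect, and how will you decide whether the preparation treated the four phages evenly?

The detail that matters is that those 100 ng portions were measured by absorbance. Anyone who works with T4 asks about that, because its cytosines are hydroxymethylated and glucosylated, and Qubit seems to see only about a third of such DNA. Balance a pool by Qubit and you unknowingly add about triple the intended amount. Single-stranded ligation recovers it reasonably well, so T4 turns up at roughly two to three and a half times its nominal share. It is multiple displacement amplification that makes this DNA all but vanish.

Here, no dye reading decided how much went into the tube. The stocks were also cleared of the RNA and free nucleotides that inflate absorbance. We can take the masses as written and do the ordinary calculation. Multiplying T4 by three would introduce an error.

First, divide each input by the total. That is 100 ng over 400 ng, so expect 25% of the reads for each phage. Do not adjust for genome length, because equal masses supply about equal numbers of library fragments.

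Second, for each library, divide the reads mapped to each phage by the reads mapped to all four. Those are your observed shares.

Third, divide each observed share by 25%. A value near one means proportional recovery. Remember that shares sum to one, so when one genome falls, the others rise.

Fourth, compare the replicates. A departure that repeats, and exceeds what measuring and pipetting could explain, is a candidate for library bias. T4 may come in somewhat low, since its modification may carry a modest library penalty. The evidence for that is limited, and you could check it with a matching pool containing a less modified T4.

Finally, if you want genome-copy shares, divide each read share by that genome's length and rescale the results to total 100%.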